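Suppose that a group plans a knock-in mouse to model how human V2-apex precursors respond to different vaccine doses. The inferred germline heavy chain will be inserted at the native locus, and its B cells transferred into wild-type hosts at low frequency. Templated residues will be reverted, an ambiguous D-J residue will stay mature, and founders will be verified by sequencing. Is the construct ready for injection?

Begin by comparing the model with what it represents. A single outcome of a variable process is about to be copied into every test subject. Whenever this is done, any peculiarity of that outcome comes to look like a general property, because nothing in the experiment varies to expose it.

Every transferred cell will have one donor's mature residue, whereas people generate assorted residues there through trimming and nucleotide addition. Leaving it unchanged feels cautious, but it comes from a successful antibody and may assist binding. The mice could respond to doses that would leave common human precursors untouched. Evidence for such bias is limited to one position in PG9, where the common residue, tyrosine, is neither mature nor D-encoded.

The construct should wait until that position reflects the human population. The group should collect deep heavy-chain repertoires from several unexposed people and query the long HCDR3s for the stretch from the D motif through the J-encoded end. The query keeps the spacing, accepts germline or mature residues at mutated D positions, and has a wildcard at the ambiguous site. With each clonotype counted once per donor, each residue's frequency is its count divided by all matches. The most frequent one, provided it recurs across donors, goes into the mouse.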